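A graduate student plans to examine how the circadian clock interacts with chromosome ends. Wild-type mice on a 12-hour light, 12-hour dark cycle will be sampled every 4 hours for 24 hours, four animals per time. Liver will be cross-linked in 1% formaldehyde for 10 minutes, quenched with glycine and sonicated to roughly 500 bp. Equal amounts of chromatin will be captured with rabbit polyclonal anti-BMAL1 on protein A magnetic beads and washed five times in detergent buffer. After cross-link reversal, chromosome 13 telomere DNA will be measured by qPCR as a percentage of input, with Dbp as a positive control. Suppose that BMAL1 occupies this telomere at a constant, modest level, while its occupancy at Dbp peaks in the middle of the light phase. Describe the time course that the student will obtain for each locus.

The signal begins as BMAL1 fixed to DNA, and some is lost through incomplete cross-linking, sonication, capture and washing. These losses lower the yield, but identical handling should remove a similar fraction at every time. Telomeric chromatin may shear or dissolve differently from Dbp chromatin, yet the input comes from the same sonicated material, so percentage of input largely corrects for how much of each locus is available. A chromosome-specific assay presumably amplifies unique sequence beside the repeats, so it reports binding within roughly a fragment length of that site.

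At capture, some telomeric chromatin could stick to the beads or to unrelated antibodies in the polyclonal preparation. That matters more for a modest signal than for a strong one. To create a false rhythm, however, the background would have to be both a substantial share of the signal and itself dependent on time of day. With equal chromatin, the same reagents and five detergent washes, it is much more likely to add a steady offset. An IgG or Bmal1-null sample would help establish how much of the signal is specific, but the offset would not change the shape of the curve.

The student should therefore obtain an essentially flat, modest percentage of input at the chromosome 13 telomere, with ordinary scatter between animals. Dbp should show a clear rhythm, peaking around six hours after lights-on, so that the highest samples are probably those at four and eight hours, and falling to a trough near the middle of the dark phase.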